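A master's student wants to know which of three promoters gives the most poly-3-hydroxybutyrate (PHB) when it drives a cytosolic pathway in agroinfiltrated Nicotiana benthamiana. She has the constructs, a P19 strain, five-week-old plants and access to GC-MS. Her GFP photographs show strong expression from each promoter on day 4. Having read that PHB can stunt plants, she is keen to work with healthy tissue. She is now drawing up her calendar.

Question 1. Most people would sample on day 4, while GFP is bright and the leaves are healthy. Why might that fail?

Answer. Fluorescence reports protein expression, whereas the assay measures accumulated polymer. Cytosolic PHB forms so slowly that it can be undetectable on days 3–5, leaving good and poor promoters indistinguishable.

Question 2. What should her calendar say?

Answer. On day 0, she infiltrates and marks about ten biological replicates per construct, along with pathway-free controls. On day 5, she re-infiltrates all the marked areas with the same mixtures, freshly grown. On day 13, she records damage and freezes weighed samples of about 100 mg. She compares promoters only after her reference construct clears the controls and the quantification limit.

Question 3. Could she skip the repeat infiltration or finish on day 9?

Answer. She should do so only after a pilot shows measurable PHB that way. Intermediate harvests are untested, and nobody can tell from this schedule alone how much the repeat adds beyond the extra time.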